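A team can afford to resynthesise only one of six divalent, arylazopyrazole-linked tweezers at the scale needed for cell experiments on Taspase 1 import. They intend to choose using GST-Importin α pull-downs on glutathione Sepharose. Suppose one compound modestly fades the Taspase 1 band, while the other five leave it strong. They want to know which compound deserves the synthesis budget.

First find out which pull-downs can be read at all. Incubate bait-free beads and prey with solvent or each compound at assay concentration, wash, and look for persistent yellow colour or compound-dependent prey retention. Either disqualifies that compound's result.

**Question 1. Why not fund the compound that fades the band?**

Most tweezers of this class stick to glutathione Sepharose, so the other five may include better inhibitors. Compounds with no usable pull-down can weaken peptide binding in solution roughly tenfold or more. Resin binding is the likely reason, although the assays also differ in target, concentrations and readout.

**Question 2. How should all six be compared?**

Use fluorescence anisotropy. Prepare 50 nM Cy5-labelled Taspase 1 loop in PBS at 25 °C. Titrate Importin α to saturation for the uninhibited KD, including solvent and free-dye controls.

Preincubate fresh peptide for a constant time with 20 µM compound, irradiated at 520 nm for E or 365 nm for Z. Compound goes first because, in bench experience, tweezers fail to displace tight, preformed complexes. Add Importin α from a stock with matching peptide and compound concentrations. Record total intensity, since quenching alone is not competition.

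Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. Here r0 and rmax are the free and saturated anisotropies, F is total peptide and x is total Importin α. Divide each apparent KD by the uninhibited value. Check saturation and confidence intervals even when R² is high, and treat unresolved compounds as tied.

**Question 3. What justifies spending the money?**

A peptide shift is not enough. Anisotropy has not been shown to predict full-length inhibition better, and a dilute loop may be easier to block or miss isomer effects. Test candidates on full-length Taspase 1 without resin, starting with the largest reproducible shift. Fund the best confirmed inhibitor, and leave its activity in cells for the cell experiments to establish.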